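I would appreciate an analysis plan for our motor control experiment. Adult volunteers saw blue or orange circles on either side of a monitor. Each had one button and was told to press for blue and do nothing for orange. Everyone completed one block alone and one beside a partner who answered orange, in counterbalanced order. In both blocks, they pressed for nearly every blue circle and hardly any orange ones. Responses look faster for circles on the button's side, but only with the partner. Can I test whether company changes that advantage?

Yes, the standard comparison suits these data. A solo baseline becomes misleading when subjects respond on every trial, as animals taught only two-choice tasks may do. Balanced trials then fix accuracy at 50% for both compatibility levels. Your volunteers were told to leave orange alone and did so, which means that they need no withholding training.

1. Label each blue trial as compatible or incompatible according to whether the circle appeared on the button's side.
2. Fit a mixed model to correct response times, with compatibility, condition, their interaction and block order. Allow intercepts and slopes to vary by participant.
3. Report each condition's compatibility effect and the interaction, with confidence intervals. The interaction answers your question.
4. Report accuracy alongside, using a binomial mixed model if there are enough errors.

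If the advantage is larger in company, you can say so. Attributing it to representation of the partner's actions takes a matched nonsocial control, because a neighbour also supplies a spatial reference. Findings with these tasks differ among laboratories, so check your own intervals before assuming that the solo effect is negligible.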